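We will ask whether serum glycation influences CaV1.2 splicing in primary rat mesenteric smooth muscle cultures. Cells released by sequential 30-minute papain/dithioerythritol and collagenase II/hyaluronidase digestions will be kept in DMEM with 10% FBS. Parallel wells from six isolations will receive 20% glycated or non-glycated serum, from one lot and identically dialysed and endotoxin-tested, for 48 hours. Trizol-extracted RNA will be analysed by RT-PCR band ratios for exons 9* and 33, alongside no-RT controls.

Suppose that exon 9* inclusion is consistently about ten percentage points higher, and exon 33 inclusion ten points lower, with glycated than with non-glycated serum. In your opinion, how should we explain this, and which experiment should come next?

The opposite movement of the two exons is informative. Rbfox proteins generally repress an exon when bound upstream and promote inclusion when bound downstream. In CaV1.2 transcripts they repress exon 9* and enhance exon 33, so reduced Rbfox activity would produce both changes at once.

One alternative is a change in the culture itself. Smooth muscle cells lose their contractile phenotype in serum, and glycated serum might alter that drift or favour contaminating fibroblasts. However, parallel wells share the same isolation and serum lot. Even if two populations differed in inclusion by fifty points, their shares of CaV1.2 transcripts would have to shift by roughly twenty points within 48 hours. That is unlikely in a predominantly smooth muscle culture. A change of state within the cells is more plausible, but it would be a route to the splicing effect and would not invalidate it.

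Endpoint PCR can also favour shorter products and form heteroduplexes. These biases affect absolute percentages, but they apply to both treatments and would not readily move one ratio towards the longer product and the other towards the shorter across six isolations. Matched dialysis and endotoxin testing address the obvious differences between the sera besides glycation.

The best reading is that glycated serum shifts CaV1.2 splicing towards exon 9* inclusion and exon 33 skipping, most likely by lowering Rbfox1 or Rbfox2 activity, although that mechanism remains to be tested. The next experiment should measure both proteins, including their nuclear levels, under the same treatments, then restore whichever falls and repeat the splicing assay. Reversal of both changes in glycated serum, together with their reproduction by knockdown in non-glycated serum, would support Rbfox as the mediator. RAGE blockade and calcium current recordings can then address the upstream signal and the functional consequence.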